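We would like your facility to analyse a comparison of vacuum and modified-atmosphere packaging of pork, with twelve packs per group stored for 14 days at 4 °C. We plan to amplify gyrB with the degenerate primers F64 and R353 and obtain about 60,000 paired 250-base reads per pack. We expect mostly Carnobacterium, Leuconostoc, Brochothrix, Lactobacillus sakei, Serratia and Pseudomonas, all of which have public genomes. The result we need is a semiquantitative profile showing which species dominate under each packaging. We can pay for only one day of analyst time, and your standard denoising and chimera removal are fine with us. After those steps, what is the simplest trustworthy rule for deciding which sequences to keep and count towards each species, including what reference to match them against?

The obvious rule is to match against a gyrB database and discard everything else. That assumes the primers amplify one gene per genome, so it needs checking for your organisms.

Read length is not an obstacle, since paired 250-base reads overlap well across this roughly 300-base product. Depth is ample for dominant species, gyrB generally resolves species well, and public genomes cover your expected taxa.

The real difficulty is parE, the topoisomerase IV paralogue of gyrB. Degenerate primers aimed at their conserved region can amplify both, particularly in Firmicutes such as your Carnobacterium, Leuconostoc, Brochothrix and L. sakei. Those reads would survive denoising and chimera removal, and a gyrB-only reference could reject or misname them.

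Discarding parE would be harmless if gyrB amplified well in every species, but a species whose parE is preferred could then almost vanish. Adding the genes together could instead favour species yielding two products over those yielding one, which may be the case for Serratia and Pseudomonas. Both genes are normally single-copy, so either can represent a species.

I would therefore extract both gyrB and parE from public genomes of your genera and other common meat bacteria, labelled by species and gene. Keep variants whose best near-full-length match reaches about 95% identity and points to one species, reporting ties at genus level. For each species, total the two genes separately, then count whichever has more reads across the whole experiment, using that same gene for all 24 packs.

This should fit into a day. I expect some parE reads and am fairly confident the rule will identify the dominant species, although primer bias makes close rankings uncertain. As one precaution, retain unmatched reads as an unassigned fraction and search any abundant ones against a broad database, so that an unexpected dominant organism is not lost.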